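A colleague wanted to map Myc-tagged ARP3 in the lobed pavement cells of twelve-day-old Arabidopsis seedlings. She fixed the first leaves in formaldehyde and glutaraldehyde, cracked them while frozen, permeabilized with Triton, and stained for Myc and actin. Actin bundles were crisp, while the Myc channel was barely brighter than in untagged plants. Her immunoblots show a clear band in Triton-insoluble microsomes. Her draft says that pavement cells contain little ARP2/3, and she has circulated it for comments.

The conclusion is premature. Good actin labeling shows that antibodies got in, so the missing tag points toward extraction. Aldehydes alone can leave ARP2/3 free to escape during detergent treatment, however insoluble it appears in microsomes.

The essential repair is to crosslink with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) both before and during fixation. She should prepare 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9, free of Tris, glycine and thiols. Fresh leaves go into this buffer for 20 minutes with 400 µM MBS, newly diluted from dry DMSO. They then spend an hour in the same buffer with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Both baths are at room temperature. Once washed and cracked, the tissue tolerates an hour of 0.1% Triton in PBS. Merely switching to saponin is untested.

Nobody can tell her how much she lost, because support for this remedy is qualitative. She should process tagged and untagged leaves with and without MBS, comparing actin-positive cells at one exposure.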